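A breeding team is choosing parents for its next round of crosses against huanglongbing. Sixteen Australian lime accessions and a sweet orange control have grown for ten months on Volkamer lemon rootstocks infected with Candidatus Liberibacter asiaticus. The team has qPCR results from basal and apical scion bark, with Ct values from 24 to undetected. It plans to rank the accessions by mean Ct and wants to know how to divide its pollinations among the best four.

The choice of parents depends on what produces a bark signal. Scion and rootstock share phloem, so a reasonable model is:

Stem DNA = DNA from locally multiplying cells + DNA from imported live cells + DNA from dead cells.

Susceptibility concerns the first term, but qPCR measures the sum. Import probably explains why even apical bark can be positive, occasionally at control levels, while leaves stay negative and budwood transmits nothing. Ranking by bark Ct could therefore exclude excellent parents. Each step below supplies evidence that the sum cannot.

1. A negative means little without a challenge, so confirm every rootstock's infection and include susceptible scions throughout. Start with Ct up to 34 as positive, 34–36 as suspect and above 36 as negative.
2. Established infection should reach leaves, so test midribs and young flush separately from stems, repeatedly, ideally for two years.
3. Infectious budwood should transmit, so graft two 3–5 cm apical pieces onto healthy sweet orange, testing part of each by qPCR. Tip-prune recipients after three months and test their leaves at 12 and 24 months.
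4. Independent checks add confidence. Where practical, test leaves of rooted cuttings after ten months, top-grafted sweet orange shoots, or clean psyllids caged on flush for 72 hours. Propagate early, since rootstock decline can kill resistant scions too.
5. Regrowth draws bacteria upward, so finish by cutting scions to 5 cm above the union and testing new leaves after 30 days.

Reject accessions with reproducible leaf infection or transmission comparable to controls. Choose parents whose leaves, regrowth and recipients stay negative while controls turn positive, counting failed propagations as missing. Confidence is highest with negative apical stems. Otherwise, record apparent resistance with bacterial DNA in stems and keep monitoring.

Support comes from few genotypes on one rootstock, and low-level infection remains possible, so check the chosen parents in the field too.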